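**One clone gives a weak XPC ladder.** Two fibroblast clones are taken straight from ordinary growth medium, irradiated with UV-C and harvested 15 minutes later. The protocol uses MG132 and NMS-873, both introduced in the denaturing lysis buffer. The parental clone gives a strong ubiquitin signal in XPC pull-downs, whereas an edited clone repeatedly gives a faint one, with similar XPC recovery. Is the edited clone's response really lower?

Yes, at this time point. Inhibiting p97 or the proteasome before stimulation can suppress new ubiquitylation despite protein retention on chromatin, probably by draining free ubiquitin. Your drugs arrived at lysis, so they cannot have limited the response.

Keep the protocol. Divide ubiquitin signal by recovered XPC, normalize to unirradiated parental cells, and compare independent repeats. Use a time course to distinguish delay from loss, and rescue the edit to establish causation. Experience with pretreatment differs among labs, so test it against vehicle if you ever introduce it.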